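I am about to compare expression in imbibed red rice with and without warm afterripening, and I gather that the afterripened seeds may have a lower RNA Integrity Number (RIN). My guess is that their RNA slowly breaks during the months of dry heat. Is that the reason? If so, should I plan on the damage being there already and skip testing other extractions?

Breakage in storage is plausible but has not been demonstrated. Cutting during imbibition is also possible, as is, less likely, damage during extraction, so keep the test.

Do plan for the drop. In one red rice, and perhaps others, 16 weeks at 30 °C costs about two RIN units despite full germination, enough to fail routine cutoffs.

Ask your facility to allow scores near 6, and pilot both lots. If they differ, re-extract both by another starchy-seed method, switching if RIN recovers. If the gap remains, sequence both groups alike and disclose that RIN is confounded with dormancy status.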